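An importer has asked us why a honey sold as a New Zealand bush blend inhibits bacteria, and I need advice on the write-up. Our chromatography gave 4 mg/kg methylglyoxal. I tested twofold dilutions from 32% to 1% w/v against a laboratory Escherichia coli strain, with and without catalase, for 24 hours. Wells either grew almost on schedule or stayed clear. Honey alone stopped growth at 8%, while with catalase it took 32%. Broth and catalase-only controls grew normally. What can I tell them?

You can tell them that peroxide accounts for the inhibition at the lower effective concentrations. A New Zealand blend could contain enough manuka to supply hundreds of mg/kg of methylglyoxal. In that case, catalase might weaken methylglyoxal's effect as well, and you would need artificial honey with matching content, tested with and without enzyme. At your measured 4 mg/kg, there is far too little to matter, so read the catalase result in the normal way.

Because your wells show all-or-nothing growth, compare minimum inhibitory concentrations. For each replicate series, record the lowest concentration with no growth at 24 hours. Divide the value with catalase by the value without it. Your figures give a fourfold rise, with the resolution of a twofold dilution series. Report both concentrations, and avoid converting the ratio into an exact percentage of activity.

Describe the inhibition remaining at 32% as non-peroxide activity, provided your catalase clears a peroxide spike at that honey concentration. A matching sugar-only dilution will show whether sugar explains it. Honeys nearly lacking methylglyoxal can still inhibit at such high concentrations.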